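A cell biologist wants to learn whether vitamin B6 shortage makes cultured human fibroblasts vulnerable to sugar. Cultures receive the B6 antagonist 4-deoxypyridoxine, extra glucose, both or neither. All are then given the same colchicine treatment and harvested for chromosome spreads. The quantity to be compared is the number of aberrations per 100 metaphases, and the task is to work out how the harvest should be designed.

A scorable spread arises when colchicine removes a spindle and holds the cell in mitosis. If a fraction r of N mitotic cells keeps its spindles, only N × (1 − r) are properly arrested. Equal dosing gives equal arrest only if r is equal.

In fly pyridoxal kinase mutant brains exposed to 1% glucose, r is roughly 0.4, whereas controls lose their spindles. These fibroblasts also combine B6 deficiency with sugar, but whether they resist is unknown. First, therefore, immunostain each group for tubulin, calculate r = spindle-bearing mitoses / all mitoses, and look for anaphases. If spindles are gone, harvest normally.

Otherwise, a remedy must lower r while preserving the outcome, 100 × aberrations / metaphases. Pyridoxal phosphate fails that requirement because it also suppresses breakage. Tyrosine at 1.7 mM throughout incubation roughly halves r in fly brains without detectably shifting breakage, although the evidence is limited. Try it in all four groups, remeasure r, and score doubly treated cultures with and without it. Adopt it only if arrest improves and breakage holds steady.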